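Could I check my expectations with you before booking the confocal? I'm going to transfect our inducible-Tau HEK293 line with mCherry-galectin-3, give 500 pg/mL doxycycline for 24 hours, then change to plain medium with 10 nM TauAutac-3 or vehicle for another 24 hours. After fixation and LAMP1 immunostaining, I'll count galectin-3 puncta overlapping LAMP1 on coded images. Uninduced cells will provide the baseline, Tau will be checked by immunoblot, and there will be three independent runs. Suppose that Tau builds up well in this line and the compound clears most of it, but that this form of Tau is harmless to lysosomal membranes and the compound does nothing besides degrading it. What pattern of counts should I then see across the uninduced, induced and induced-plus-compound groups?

Galectin-3 sits diffusely in the cytosol and binds β-galactosides, which in a lysosome face the lumen. It therefore gathers into LAMP1-positive puncta when the membrane is breached. Simply delivering more cargo to an intact lysosome doesn't expose those sugars.

On your assumptions, then, inducing Tau adds no damage, and clearing it leaves nothing to rescue. I did wonder about the transfection, since lipid reagents can rupture endosomes and an overexpressed mCherry fusion can leave some red signal in lysosomes. But all three groups get the same transfection and are fixed at least two days later, so that would contribute a shared background without separating them. Doxycycline at 500 pg/mL is about 1 nM, far too little to injure lysosomes.

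So I'd expect mostly diffuse mCherry and similarly low counts in the uninduced, induced and compound-treated cells, differing only by ordinary scatter between runs. The immunoblot should show Tau rising with doxycycline and falling with TauAutac-3 while the puncta counts stay flat.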